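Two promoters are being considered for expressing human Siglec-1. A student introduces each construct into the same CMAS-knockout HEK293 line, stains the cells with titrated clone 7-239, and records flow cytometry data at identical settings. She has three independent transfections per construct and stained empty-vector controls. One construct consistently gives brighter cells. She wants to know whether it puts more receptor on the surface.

1. When can 7-239 misrepresent receptor abundance?

   It undercounts when a cell's own sialic acids mask Siglec-1. If sialylation differs between samples, as after neuraminidase, 7D2 is the better abundance indicator.

2. Does that concern apply here?

   It does not. CMAS makes the activated donor required for sialylation, so both sets of knockout cells lack the masking ligands.

3. How should she compare the promoters?

   She should subtract the empty-vector median from each sample's median and compare constructs across transfections as usual. Brighter staining indicates more surface receptor, and no second clone is needed.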